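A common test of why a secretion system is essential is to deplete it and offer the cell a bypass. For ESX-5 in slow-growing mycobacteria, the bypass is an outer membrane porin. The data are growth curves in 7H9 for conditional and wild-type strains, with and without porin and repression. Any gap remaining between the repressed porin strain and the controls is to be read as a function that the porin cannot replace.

As rough bookkeeping, write the gap as G = U + M, where U is the unrepaired defect and M is inhibition by the medium. Reading G as U requires M to be negligible.

In 7H9 that assumption can fail, because copper and zinc, each present at about 4 µM, are each sufficient to inhibit the conditional porin strain. Probably the channel admits metals that cells with imperfect ESX-5 cannot detoxify, although this is unproven. Eliminating copper thus leaves M above zero through zinc, whereas standard iron does not contribute.

Controls cannot simply subtract M. It is absent in wild type with the porin, and it can affect the unrepressed conditional strain without necessarily being equal after repression.

It follows that M must be removed experimentally. Assemble the medium without added copper or zinc, and measure G again with every control in that same medium. A gap that closes supports rescue, provided the repressed empty-vector strain remains inhibited. Because this rests on one M. tuberculosis strain grown on glycerol, reintroduce the metals individually to establish which affect yours.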